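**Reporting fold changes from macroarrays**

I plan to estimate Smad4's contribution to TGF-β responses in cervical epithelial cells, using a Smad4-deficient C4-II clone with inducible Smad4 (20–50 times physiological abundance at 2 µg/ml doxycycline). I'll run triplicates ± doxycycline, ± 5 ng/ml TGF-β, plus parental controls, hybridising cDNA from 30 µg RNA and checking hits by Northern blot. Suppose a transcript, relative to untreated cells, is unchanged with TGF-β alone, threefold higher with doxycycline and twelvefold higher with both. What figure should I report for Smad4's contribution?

Let's put up the four values: untreated is 1, TGF-β alone is 1, doxycycline alone is 3, and both together give 12. TGF-β therefore has a onefold effect without Smad4 and a fourfold effect with it.

Now we ask what macroarrays assume. They were built for plentiful RNA from similar cell populations, with most transcripts unchanged and signals between background and saturation. We have 30 µg from one cultured clone, which fits well. A baseline lost in background could hide a response to TGF-β alone, but the Northern blot checks that. Our parental controls cover effects of doxycycline itself.

Could 20 to 50 times the normal Smad4 manufacture the response? Excess protein might contribute to the threefold basal rise, as might autocrine TGF-β. However, the further rise requires added ligand, and Smad4 still depends on receptor-activated Smad2 and Smad3, which remain at endogenous levels. A wholly artificial target is therefore less likely than a restored response. Its size could differ at normal abundance, so we would need a doxycycline titration before extending the number to physiological conditions.

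We should report a fourfold Smad4-dependent TGF-β response, calculated as (12/3)/(1/1), and state the Smad4 expression level alongside it. We report the threefold effect of Smad4 induction without added ligand separately. Twelvefold is the combined effect relative to untreated cells.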